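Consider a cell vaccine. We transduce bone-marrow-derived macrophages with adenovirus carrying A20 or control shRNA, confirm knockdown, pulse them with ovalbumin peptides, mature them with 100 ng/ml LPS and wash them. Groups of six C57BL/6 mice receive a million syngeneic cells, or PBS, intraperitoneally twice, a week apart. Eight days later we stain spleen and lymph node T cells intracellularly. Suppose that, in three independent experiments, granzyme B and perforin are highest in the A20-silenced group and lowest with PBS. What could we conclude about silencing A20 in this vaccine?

Let's draw the three groups and see what each comparison buys us. PBS against control macrophages gives us the effect of the whole vaccine. Control against A20-silenced macrophages holds the adenovirus, peptides, LPS, washing and cell dose constant, so it isolates the hairpin. The direction also makes sense, because A20 restrains NF-κB after LPS stimulation, and removing that brake should strengthen costimulation and cytokine production.

We might wonder whether the silenced cells hand more antigen to the host's dendritic cells, perhaps by dying sooner. To explain the result alone, that transfer would have to differ substantially between groups and account for much of the priming. Both preparations carry the same short peptides and are washed, leaving a small, mostly MHC-bound load, so a large difference in supply seems less likely than a difference in activation. More importantly, any transfer changed by silencing is still an effect of silencing on this vaccine. It would alter our account of the mechanism while leaving the comparison valid.

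Next, let's ask what the stain tells us. Granzyme B and perforin show that T cells are equipped to kill. They don't show that those cells recognise ovalbumin or actually kill targets, and some could be bystanders or responding to the vector. That limits our wording, but it doesn't remove the difference between matched groups.

So we can conclude that A20 silencing makes this macrophage vaccine better at inducing T cells with cytotoxic effector proteins in spleen and lymph nodes, reproducibly and beyond the control vaccine's effect. That fits A20 acting as a brake on the macrophages' immunogenicity. A second hairpin would firm up target specificity, and tetramer staining or killing of peptide-pulsed targets would extend the claim to ovalbumin-specific immunity. Direct priming by the injected cells and tumour protection would be separate questions.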